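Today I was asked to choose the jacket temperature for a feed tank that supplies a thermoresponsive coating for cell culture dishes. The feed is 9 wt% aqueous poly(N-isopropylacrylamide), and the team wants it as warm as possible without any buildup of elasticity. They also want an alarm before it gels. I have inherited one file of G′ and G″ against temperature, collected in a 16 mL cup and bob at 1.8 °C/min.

Ordinarily I would call the G′ rise gelation and subtract a little for sample lag, but that could mislabel the event and push the correction the wrong way. A sensor warming behind the liquid would already make the reading low, so I would be chilling the tank needlessly. That mechanism is only plausible, and findings differ among labs, so I need to establish the sign here.

I will run fresh portions at 0.2, 0.5, 1 and 1.8 °C/min, check the liquid with a thermocouple, and use only the slow rates whose onsets agree. I will also confirm that the onset holds across 1–30 rad/s. The jacket setting belongs below that temperature by at least the tank's control variation plus my measurement uncertainty.

The alarm needs a second number, because the rise can mark a pre-gel state a degree or a few below gelation, while the feed still looks clear. I will locate gelation where tan δ stops depending on frequency in isothermal sweeps, then put the alarm between the two temperatures.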